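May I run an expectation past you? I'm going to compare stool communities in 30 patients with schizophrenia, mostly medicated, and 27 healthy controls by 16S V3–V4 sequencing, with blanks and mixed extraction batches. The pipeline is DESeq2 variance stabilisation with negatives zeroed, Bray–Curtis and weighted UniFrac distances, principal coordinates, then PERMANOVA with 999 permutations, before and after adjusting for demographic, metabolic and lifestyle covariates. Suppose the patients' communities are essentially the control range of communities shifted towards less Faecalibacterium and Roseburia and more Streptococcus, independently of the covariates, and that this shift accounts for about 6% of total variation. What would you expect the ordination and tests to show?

My first thought is that you'd get overlapping clouds with a significant PERMANOVA. With 6% of the variation between groups, the other 94% is among individuals, so the centroids would be offset without forming separate clusters. The offset might even show best beyond the first two axes. For 57 people, the pseudo-F is roughly (0.06/0.94) × 55, or 3.5, against about 1 under permutation. With variation spread over many taxa, that usually gives a p-value of roughly 0.001 to 0.01, with 0.001 being your floor.

What could undo that reading? PERMANOVA also responds to unequal spread, so I'd wonder whether patients were simply more variable. But you've specified essentially the same range of communities moved in one direction, so the spreads are similar and the shift is real. Groups of 30 and 27 are also nearly balanced, which makes the test fairly robust to modest dispersion differences. I'd expect a dispersion test to be unremarkable.

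Since the shift is independent of the covariates, adjustment should cost a few degrees of freedom and leave the group term largely intact. Both distances should detect changes in these genera, though their R² values needn't match exactly.

So the first reading holds: expect substantial overlap, with patients displaced towards Streptococcus and away from Faecalibacterium and Roseburia, and a significant group effect with R² near 0.06 before and after adjustment.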